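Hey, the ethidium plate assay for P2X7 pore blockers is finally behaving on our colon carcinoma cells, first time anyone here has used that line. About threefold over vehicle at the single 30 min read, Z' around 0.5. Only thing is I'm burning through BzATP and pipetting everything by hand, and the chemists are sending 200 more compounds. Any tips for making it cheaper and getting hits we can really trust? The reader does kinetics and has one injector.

Before scaling up, confirm that the signal is P2X7, if you haven't already, since the line is new to you and BzATP isn't selective. Check that two unrelated antagonists, such as 10 µM A-438079 and 1 µM JNJ-47965567, bring it down to vehicle. A knockout or knockdown would clinch it.

Check that the line forms the large pore too, because ethidium can enter cells that exclude bigger dyes. Run ethidium and the larger TO-PRO-3 in parallel wells beside known pore-forming cells, comparing onset times. If both show antagonist-sensitive uptake, screen with ethidium alone. If only the control admits TO-PRO-3, even with longer stimulation, switch lines for a pore blocker screen.

Then titrate BzATP and use about the EC80, in 50 µL in half-area plates. Try pH-adjusted ATP at 0.3 to 5 mM alongside. If the window and antagonist block match, screen with ATP for almost nothing and save BzATP for confirmation. Low-calcium, magnesium-free buffer cuts the dose of either, provided the cells stay attached.

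Add compounds and ethidium together by multichannel, preincubate for 20 minutes, read a baseline and let the injector deliver agonist. Its dead volume is another reason to prefer ATP. Read every minute or two and fit the linear slope, using the baseline to flag fluorescent or toxic compounds.

At 10 µM, 200 compounds fit on three 96-well plates with 16 controls each, split between agonist alone and full block. Match DMSO throughout and repeat on another day. Finish each plate with detergent, because a low maximum exposes quenchers and cell loss. Trust hits that repeat, give a clean concentration-response curve and hold up in a second readout, such as TO-PRO-3 uptake. Calcium influx then tells you whether they also block the channel.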